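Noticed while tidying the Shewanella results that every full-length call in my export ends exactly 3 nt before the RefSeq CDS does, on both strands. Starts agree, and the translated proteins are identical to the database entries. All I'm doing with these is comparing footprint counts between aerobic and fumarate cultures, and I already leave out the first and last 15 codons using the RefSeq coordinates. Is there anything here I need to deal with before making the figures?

No, there is nothing to fix. RefSeq includes the stop codon in its CDS coordinates, while your export evidently ends at the last amino acid codon. That gives exactly this 3 nt difference on both strands, with matching starts and identical proteins. Your counting windows come from RefSeq and already exclude the last 15 codons, so the aerobic versus fumarate comparison is unaffected.

Go ahead with the figures, and note in the methods that counts use RefSeq CDS coordinates minus the first and last 15 codons. If you later join the export to RefSeq by exact coordinates, first extend the calls' 3' ends in a copy (add 3 to the end on the plus strand, and subtract 3 from the lower coordinate on the minus strand), or known genes will look like novel ORFs.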